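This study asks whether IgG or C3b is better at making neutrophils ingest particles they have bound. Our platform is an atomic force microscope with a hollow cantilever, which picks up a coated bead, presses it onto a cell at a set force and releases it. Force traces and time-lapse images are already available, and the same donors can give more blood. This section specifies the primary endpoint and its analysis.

Rank the coatings in freely mixed suspensions, using the fraction of cell-associated bead fluorescence protected from an external quencher. Cantilever recordings will serve only to describe mechanics. Placing a bead on a cell can make a weak opsonin look as effective as a strong one, concealing the tendency of C3b beads to remain on the surface after spontaneous binding.

**Samples.** Beads will receive a covalent Atto647 oligonucleotide label, followed by IgG or C3b at equal density, or no opsonin. A preliminary titration will identify densities below maximal uptake, since saturation would also conceal a difference. About ten beads per cell will be shaken at 37°C in serum-free medium for 20 minutes.

**Measurement.** Each tube will be placed on ice and halved. One aliquot will receive complementary oligonucleotide bearing BlackBerry Quencher at 1 µM final, and its partner will receive buffer. Both will be fixed after ten minutes on ice. Cells and free beads will be acquired together by flow cytometry and gated separately.

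**Endpoint.** We will calculate (Q/U − r)/(1 − r) and compare coatings within each donor. Q and U denote quenched and unquenched mean fluorescence across all neutrophils, after background subtraction. The residual r is the quenched-to-unquenched ratio of free beads and should approach zero. The calculation assumes that ingestion preserves dye brightness. We will not rank by percent-positive cells, because a cell with one ingested bead stays positive regardless of how many remain outside.

**Checks and limits.** Confocal imaging will verify bead position. Any comparison with cantilever outcomes will require the same bead size, temperature, antibody source and cell isolation. Forced contact is a plausible but unproven explanation for disagreement, and we will apply no conversion between assays. Conclusions will be restricted to beads.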